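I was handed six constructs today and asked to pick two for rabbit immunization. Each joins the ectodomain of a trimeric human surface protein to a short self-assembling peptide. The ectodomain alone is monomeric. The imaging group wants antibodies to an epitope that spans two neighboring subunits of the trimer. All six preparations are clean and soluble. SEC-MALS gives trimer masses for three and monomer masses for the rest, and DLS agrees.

My first question is whether I can fairly reject the monomers. If we only wanted higher titers against a site present on each chain, I would keep some, since peptide fusions can look monomeric and still be much better immunogens than unfused antigen.

But this epitope spans neighboring subunits. A lone chain does not carry it, so even a large response to that chain would miss our purpose. Assembly is a real requirement here, and I will select on size as usual.

I will set aside the three monomers and rerun the others in the immunization buffer near the dosing concentration. Dividing measured mass by chain mass should give about three across the peak. Since a peptide could tether three chains without making their native contacts, I will also check binding to a trimer-specific ligand or antibody, if we have one. The two most stable, correctly assembled trimers go into rabbits. We will then screen the antibodies for binding to trimer and against binding to monomer.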